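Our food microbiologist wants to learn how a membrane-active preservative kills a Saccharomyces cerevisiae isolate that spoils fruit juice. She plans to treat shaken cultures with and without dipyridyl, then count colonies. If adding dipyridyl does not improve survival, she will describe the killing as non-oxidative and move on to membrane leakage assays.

**Review:** Each count will record the yeast's response to the whole mixture, without showing whether radicals fell. In an aerobic E. coli strain, otherwise nonlethal dipyridyl intensifies killing and radical probe signal with the membrane-active compound SM10. Reports vary between labs, however, and dipyridyl protects some bacteria against eugenol. For yeast, this is a reason to check.

She should test vehicle and preservative with 0, 250 and 500 µM dipyridyl as starting doses, using three independent cultures. Alongside counts, she should measure the hydroxyl radical probe HPF with unstained controls, first confirming that it responds in her yeast and medium. More death or no reduction in signal rules out this use of dipyridyl. Otherwise, rescue suggests possible radical involvement, and unchanged killing is meaningful only with baseline fluorescence.

She should also compare aerobic and anaerobic treatment without chelator, supplying ergosterol and unsaturated fatty acids in both. The anaerobic arm needs anaerobic starters, sealed argon-purged medium and an obligate aerobe that fails to grow. Protection there could simply reflect changed metabolism. If killing persists with little signal, she should write "does not require reactive oxygen" and proceed to the leakage assays.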